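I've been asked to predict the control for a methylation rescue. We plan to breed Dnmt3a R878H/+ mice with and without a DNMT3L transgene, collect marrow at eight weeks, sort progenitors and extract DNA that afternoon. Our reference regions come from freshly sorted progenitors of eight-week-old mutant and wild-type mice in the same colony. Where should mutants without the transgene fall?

We're boosting an activity that the cells partly retain, and that makes me pause. A control with its own supply can move toward the treated state unaided. R878H/+ progenitors do so during two weeks in cytokines, regaining some methylation with only empty vector, probably because culture sustains their DNMT3A. The measurable rescue then shrinks.

But that rise above fresh marrow needs time in culture, and these cells get none. They go from mouse to sorter to lysis buffer. My controls match the mutant reference in genotype, age and handling, so whatever their residual enzyme does is already counted in it.

I'll predict the fresh mutant level, give or take variation between mice, and plan the group sizes from that baseline as usual.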